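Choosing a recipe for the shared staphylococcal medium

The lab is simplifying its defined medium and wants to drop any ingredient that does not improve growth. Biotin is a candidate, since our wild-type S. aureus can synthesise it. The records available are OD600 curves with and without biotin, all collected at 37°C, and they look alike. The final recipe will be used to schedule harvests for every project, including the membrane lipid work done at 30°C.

Dropping biotin on these records could leave cooler cultures growing slowly and harvested too early.

1. Compare 0 and 4 nM biotin in depleted medium at 30°C, because a benefit can be absent at the optimum yet substantial below it.
2. Record for about 40 hours, so that the slower culture can be fitted.
3. Calculate doubling time as ln2 divided by the exponential slope of ln(blank-corrected OD) against time.
4. Set the recipe and harvest times separately for each working temperature. Reports from elsewhere disagree, so check each one with our strain.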